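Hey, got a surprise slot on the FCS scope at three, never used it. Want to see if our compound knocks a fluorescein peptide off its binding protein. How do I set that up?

Measure the peptide's diffusion time, which should rise with protein and fall back if your compound displaces it. You want the complex at least five times the peptide's mass, ideally ten. Otherwise, use fluorescence polarisation.

1. Before three, prepare 50 µL each of peptide alone, peptide with protein, that mixture with compound, peptide with compound, and compound alone. Add an unlabelled peptide competition control if you can.
2. Use about 10 nM peptide, protein at one to two times Kd (at least 20 nM), and 1, 10 and 50 µM compound. Keep the pH at 7.5 to 8 for fluorescein, include 0.01% Tween 20, match the DMSO and incubate for 20 to 30 minutes.
3. Ask the facility to help set up 488 nm excitation, the water objective, correction collar and a one Airy unit pinhole, using 10 nM Alexa Fluor 488 or fluorescein in coverslip-bottomed wells.
4. Focus 20 to 50 µm above the glass and start near 5 µW, since bleaching shortens apparent diffusion times.
5. Record ten 10-second runs each, starting with peptide with and without protein. If those look alike, add more protein before continuing.
6. Fit one diffusing component plus triplet, excluding runs with large aggregate spikes.

Watch the compound-only well, because a fluorescent compound diffuses quickly and can look just like displacement. If it is bright at 488 nm, use only doses whose counts stay well below the peptide's. If those are too low to compete, try a redder label another day.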